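A dark patch in a stained hybrid fly ovary is easily misread as a loss of germ cells. The usual antibody recognises their marker protein from just one parental species, and young germ cells may be displaying only the other parent's version.

Genome analysts can be fooled too. If a duplicated gene's introns, its noncoding interruptions, have changed enough, software cannot match their short sequence reads to the reference, and they seem to be missing. Each tool turns an unfamiliar version into an apparent absence.

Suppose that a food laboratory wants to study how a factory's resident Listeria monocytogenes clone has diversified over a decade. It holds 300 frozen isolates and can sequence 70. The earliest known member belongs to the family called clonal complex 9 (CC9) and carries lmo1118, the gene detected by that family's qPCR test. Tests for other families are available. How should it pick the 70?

Picking by resemblance to one specimen at one spot hides relatives that have changed there. With the CC9 test as its antibody or aligner, the laboratory could lose whole branches and underestimate the diversity it set out to measure.

Indeed, lmo1118 can be missing from otherwise nearly identical members of a clone. Since the entire gene goes, a broader test for it won't help. Instead, discard only isolates that clearly test positive for another family, trying the commonest first. Set each test's cutoff just beyond the cycle at which known positives appear, using local positive and negative controls with similar amounts of DNA. Confirm the species of unassigned isolates, borderline ones included, and reserve sequencing places for them. Fill the remaining places with CC9 positives from across the decade.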